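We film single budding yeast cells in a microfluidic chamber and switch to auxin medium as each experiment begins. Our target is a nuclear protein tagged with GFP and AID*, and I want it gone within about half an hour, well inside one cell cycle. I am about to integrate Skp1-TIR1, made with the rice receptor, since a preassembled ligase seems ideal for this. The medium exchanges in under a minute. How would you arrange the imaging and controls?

Change the receptor to plain TIR1, driven by a medium-strength promoter. Rapid medium exchange cannot make up for slow degradation. Despite the assembly logic and its success in fission yeast, the Skp1 fusion can take around two hours to empty an S. cerevisiae nucleus, which is longer than a typical cycle. Plain TIR1 can do it in about twenty minutes. In exchange, your cells may start with roughly a third less protein, a loss the fusion mostly avoids.

Load three identically tagged strains carrying plain TIR1, the fusion or no receptor. Before the switch, measure background-subtracted nuclear intensity F and calculate leak = 1 − F(receptor)/F(no receptor). Then flow in 1 mM of the auxin NAA, image every three minutes, and plot F(t)/F(0). The receptor-free cells will reveal dimming caused by bleaching and by NAA itself.

If plain TIR1 leaks too much, try a Cup1 cap on the degron's outer end. Also compare untreated cycle timing with untagged cells. My timings come from sparse reporter data, so run this pilot before collecting your main movies.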